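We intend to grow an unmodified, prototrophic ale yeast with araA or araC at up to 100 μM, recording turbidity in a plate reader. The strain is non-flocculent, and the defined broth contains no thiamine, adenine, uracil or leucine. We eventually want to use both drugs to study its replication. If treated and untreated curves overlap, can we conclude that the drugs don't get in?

Clumping often spoils turbidity readings in brewing strains, but yours doesn't flocculate. The difficulty is that you would be blaming one link in a chain after observing only the far end. A substance that must be imported, chemically altered and then used is equally harmless whichever link fails.

These nucleosides have to be phosphorylated before they can disturb replication. Overlapping curves could thus come from cells that admit them perfectly well, and calling those cells impermeable might send you off installing transporters to no effect.

Indeed, laboratory W303 yeast on this defined medium is insensitive chiefly because the first phosphate is added so poorly. Given human adenosine kinase and human deoxycytidine kinase, it responds to both drugs through its own uptake systems. Whether an ale strain in broth does so needs testing. Integrate the two genes, ADK and DCK, verify the proteins, and repeat your series, including 10–20 μM, beside kinase-free cells. Include a W303 Pol δ proofreading mutant carrying both kinases as a positive control, because proofreading-proficient cells may tolerate low doses. Kinase-dependent inhibition of your strain would show that the drugs were entering all along. Try hENT1 only if sensitivity remains weak.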